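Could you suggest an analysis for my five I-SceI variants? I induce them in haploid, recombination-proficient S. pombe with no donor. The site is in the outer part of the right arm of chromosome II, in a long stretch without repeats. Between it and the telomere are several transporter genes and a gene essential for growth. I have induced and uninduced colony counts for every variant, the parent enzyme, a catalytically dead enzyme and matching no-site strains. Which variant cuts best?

Calculate normalized survival and rank the variants from lowest to highest, because killing is a suitable readout at your site.

Survival becomes misleading when everything beyond a break is dispensable. A cell can then lose the tip, degrade inward to a repeat shared with other chromosome ends, and recombine to gain a new end, so efficient cutting may kill almost nothing. You have an essential gene between the site and the telomere. A haploid cell that discards that fragment dies, whatever happens to the remaining end. Your site also lacks nearby direct repeats that could rejoin the two sides. You can keep your strains and proceed as usual.

1. Convert the counts to colony-forming units per milliliter, correcting for dilution and plated volume.

2. For each enzyme, divide induced by uninduced colony-forming units in the strain carrying the site.

3. Divide that ratio by the same ratio in the matching no-site strain. This corrects for effects of induction and expression that do not depend on your target.

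4. Check the controls. The dead enzyme should give a value near one, and the parent should fall well below it. As routine validation, confirm cutting during the first hours by quantitative PCR across the site, normalized to an uncut locus.

5. Calculate the value separately for each independent culture, and report the mean and spread. Lower survival indicates greater activity, but treat differences within the replicate scatter as unresolved.

6. If several variants kill so thoroughly that you cannot separate them, shorten or weaken induction and repeat the comparison. A very efficient enzyme can cut most sites in under an hour.

The variant with the lowest reproducible normalized survival is your best cutter under these conditions.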